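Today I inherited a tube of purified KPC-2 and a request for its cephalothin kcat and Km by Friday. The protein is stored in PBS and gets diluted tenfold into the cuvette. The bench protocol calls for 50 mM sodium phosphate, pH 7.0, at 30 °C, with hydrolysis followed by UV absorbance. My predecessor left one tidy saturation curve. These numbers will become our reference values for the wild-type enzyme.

Phosphate competes with cephalothin for KPC-2, and its Ki is only about 7 mM. At 50 mM, the predicted multiplier on Km is 1 + 50/7, or about eight, with kcat hardly changed. Competition preserves a hyperbola, so that tidy curve tells me nothing about the bias.

I'll therefore make 500 mL of fresh buffer from 1.19 g HEPES free acid, 4.38 g NaCl and 50 mg BSA, brought to pH 7.0 with NaOH at 30 °C. That gives 10 mM HEPES, and I won't go higher because concentrated HEPES raises Km too. My PBS stock would still deliver about 1 mM phosphate, so I'll desalt it to get below 0.5 mM.

For a check, I'll replicate the curves at 10, 30, 60 and 100 mM buffer, holding pH fixed and matching ionic strength with NaCl. I'll fit them together to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), where [B] is buffer concentration, and compare against mixed inhibition by F-test. My report will state the buffer and salt beside each constant.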